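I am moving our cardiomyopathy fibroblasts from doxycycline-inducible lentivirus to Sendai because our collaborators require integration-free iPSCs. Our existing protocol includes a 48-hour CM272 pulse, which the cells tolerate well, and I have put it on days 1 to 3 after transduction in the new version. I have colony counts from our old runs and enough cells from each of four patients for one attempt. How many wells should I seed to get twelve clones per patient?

A well count based on your old yields would promise clones from plates that may stay empty. CM272 roughly triples lentiviral yield without raising transgene expression, because it helps the factors bind chromatin. It also induces type I interferon response genes, and Sendai must keep replicating its RNA to make those factors. If the vector is lost, the drug has nothing to assist, however many wells you seed.

Delete the pulse from your Sendai protocol. Estimate colonies per well from drug-free Sendai runs, divide twelve by that figure, and add a margin for clones lost after picking. Alternatively, keep CM272 and use episomal plasmids, which also avoid the need for integration. Start at 200 nM for 48 hours after transfection. Do not rely on pretreatment and washout, since that schedule is untested and antiviral genes are already induced by 48 hours.

The evidence is thin, and interferon is only the probable cause. To check, use spare fibroblasts in three treated and three vehicle wells, following vector RNA and viability through the first week.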